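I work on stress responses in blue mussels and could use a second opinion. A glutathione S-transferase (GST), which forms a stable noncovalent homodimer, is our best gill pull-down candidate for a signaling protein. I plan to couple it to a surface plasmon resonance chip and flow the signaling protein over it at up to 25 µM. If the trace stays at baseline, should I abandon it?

Keep it for one more experiment. A commercial GST on a chip binds truncated prostacyclin synthase only after a short pH pulse removes half its immobilized signal. An intact-protein test would miss any similar interaction of yours.

Amine-couple your GST sparsely, aiming for attachment through one subunit, with an unrelated dimer next door. If the bait fails to bind, pulse both. As a first guess, use 10 mM glycine, pH 3, for 30–60 seconds. Back in running buffer, both signals should have halved. Otherwise, adjust the coupling or pulse and repeat.

Inject bait at 0.1–1 µM, higher if needed, and separately an unrelated protein at matching concentrations. Comparable binding in either control means stickiness. Confirm specific, concentration-dependent binding with a folded monomer prepared without acid.

"Can I count on that working with a mussel enzyme?"

No, the effect is established only for that one pair. The signal drop and controls let you judge your own case. Run the test, and demote the hit if a properly halved surface still binds nothing.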